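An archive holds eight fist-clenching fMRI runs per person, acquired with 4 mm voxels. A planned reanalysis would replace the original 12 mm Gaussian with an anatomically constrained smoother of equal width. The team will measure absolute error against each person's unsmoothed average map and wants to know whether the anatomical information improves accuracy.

Each run contains signal plus noise, and smoothing reduces noise while distorting signal. Both filters can therefore increase error, so score unsmoothed maps too. An average containing the scored run shares its noise, so use the other seven.

Cutting connections at cortical surfaces means fewer voxels are averaged, which might itself lower error here. To control for this approximately, smooth white noise on each person's grid, narrow the Gaussian until both filters leave equal gray-matter variance, and rescore.

Credit anatomy if the advantage persists, and adopt the new smoother only where it also beats none.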